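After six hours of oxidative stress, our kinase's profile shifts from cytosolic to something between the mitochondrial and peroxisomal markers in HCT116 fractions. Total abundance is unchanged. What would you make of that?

My best bet is that some of the kinase has been recruited to an organelle, most plausibly mitochondria, but I wouldn't name the destination yet. A profile averages all the copies of a protein, so a mitochondrial pool plus a cytosolic remainder can land near peroxisomes without any being there. Unchanged abundance fits relocation, provided you measured it in whole-cell lysate.

Look at the fraction-by-fraction profiles first, since distances on a PCA plot can mislead. Fit the kinase as a mixture of cytosolic, mitochondrial and peroxisomal markers from the stressed samples, and see whether peroxisomes improve the fit in every replicate. If they do, dual targeting is plausible, as the two organelles share several membrane proteins. Compare the markers between conditions too, because stress fragments and swells mitochondria. The kinase could be sitting on a damaged subpopulation that fractionates differently.

The main alternative is that it has oxidised into aggregates or joined stress granules, which can sediment with organelles. The quickest check is to treat the fraction with 1% Triton X-100 on ice and spin it again. Most mitochondrial or peroxisomal protein should dissolve, whereas aggregates usually still pellet. Flotation through iodixanol is more decisive, because membranes carry bound protein upwards and aggregates stay behind. Add about 20 mM N-ethylmaleimide at harvest to stop disulfides forming during the prep, and run a non-reducing gel.

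Next I'd stain for the endogenous kinase alongside TOMM20, PMP70 and G3BP1 at zero, one, three and six hours. Brief digitonin permeabilisation before fixation washes out the cytosolic pool and makes a small bound population much easier to see. Check cleaved PARP as well, since six hours is long enough for apoptosis to move proteins onto mitochondria.

Early recruitment that reverses on washout would make a good case for signalling. If imaging is ambiguous, immunocapture each organelle and blot for the kinase, then use protease protection to ask whether it's on the surface or inside.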